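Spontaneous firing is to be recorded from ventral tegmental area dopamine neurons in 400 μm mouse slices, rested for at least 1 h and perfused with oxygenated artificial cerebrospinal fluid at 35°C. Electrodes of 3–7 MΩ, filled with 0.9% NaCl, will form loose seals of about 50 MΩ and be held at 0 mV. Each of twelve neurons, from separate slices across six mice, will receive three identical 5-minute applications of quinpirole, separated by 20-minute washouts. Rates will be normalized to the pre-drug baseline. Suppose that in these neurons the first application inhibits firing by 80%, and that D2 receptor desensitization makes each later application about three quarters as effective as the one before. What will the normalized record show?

Your later responses are compared with a baseline recorded earlier, so the main question is whether anything besides desensitization changes in between. Quinpirole leaves thick slices slowly, and residual inhibition would not cancel against the original baseline. Twenty minutes of perfusion at 35°C should allow substantial recovery at a submaximal dose, though, and any shortfall will be visible before the next application. If you see one, use the rate immediately before each application to calculate its effect.

The electrode could also influence firing over the hour or so of recording. However, a loose seal with saline at 0 mV should pass little current and does not dialyse the cell. You are counting spikes, so changes in their amplitude won't matter while they remain detectable. Neither effect is likely to obscure steps of 15 to 20 percentage points.

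You should see three progressively shallower dips. Inhibition will be about 80%, 60% and 45%, so normalized firing will fall to about 0.20, 0.40 and 0.55 of baseline, returning towards 1 during each washout. Normalization removes differences in starting rate between neurons, but leaves the desensitization plainly visible.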